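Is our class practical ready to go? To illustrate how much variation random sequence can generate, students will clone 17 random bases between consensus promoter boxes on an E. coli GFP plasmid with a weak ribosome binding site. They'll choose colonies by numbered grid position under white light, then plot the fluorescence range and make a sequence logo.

Most instructors would fear that students will favour green colonies, but your grid prevents that. An earlier choice remains, because propagating mixed DNA keeps some sequences more readily than others, and those lost look as though they never existed. Similarly, real genomic duplications can lack supporting short reads, probably because their junctions sequence badly.

Here the cells do the choosing, so students would underestimate the range and might read survival motifs as requirements for a working promoter.

Such strong designs can lose most variants before colonies appear, weak translation notwithstanding. The rest have a lowered ceiling and disproportionately carry motifs that temper transcription. Before running it, add a less active 15 bp library and a promoterless library. Have several benches assemble all three with equal DNA and shared competent cells, then compare colony counts and logos made from several dozen clones per library.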